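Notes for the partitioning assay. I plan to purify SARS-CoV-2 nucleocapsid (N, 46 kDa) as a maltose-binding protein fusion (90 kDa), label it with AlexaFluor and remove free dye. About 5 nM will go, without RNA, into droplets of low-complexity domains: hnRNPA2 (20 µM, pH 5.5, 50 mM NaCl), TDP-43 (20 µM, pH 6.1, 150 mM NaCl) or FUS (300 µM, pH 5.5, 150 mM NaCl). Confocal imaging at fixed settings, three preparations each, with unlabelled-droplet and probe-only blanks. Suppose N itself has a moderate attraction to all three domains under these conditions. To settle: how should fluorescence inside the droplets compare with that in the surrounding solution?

The attraction you are assuming belongs to N, but your plan has no cleavage step, so the molecule that must enter the droplets is the 90 kDa fusion. Partitioning depends on the balance between that attraction and the cost of making room for the whole probe.

These dense phases hold roughly 200 to 500 mg/mL protein, leaving gaps of perhaps 2 to 3 nm between chains. Maltose-binding protein is a rigid body about 5 nm across that offers few favourable contacts. Inserting it could plausibly cost an extra 2 to 5 kT, while a moderate attraction, enough for roughly three- to twentyfold enrichment of N alone, supplies only 1 to 3 kT. The tag can therefore cancel or reverse the enrichment. For example, a net gain of 2 kT for N against a tag penalty of 3 kT turns a ratio of about 7 into about 0.4. FUS is the likeliest to exclude it, because its low-complexity domain forms a particularly concentrated phase, although the 300 µM input does not itself set that density.

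Saturation and depletion matter much less. At 5 nM, the probe is outnumbered 4,000 to 60,000 times by scaffold. Droplets should occupy roughly 0.1% of the volume at 20 µM and up to about 1% for FUS, so even tenfold enrichment would remove no more than about a tenth of the probe from solution.

You therefore shouldn't expect uniformly bright droplets. With the tag attached, I would expect FUS droplets to be no brighter than their surroundings and probably darker, while hnRNPA2 and TDP-43 may show weakened enrichment, which needs measuring. Dark droplets would not show that N lacks affinity. Cleave and remove the tag, label the purified N, and compare it with the fusion and labelled tag alone. Free N should then be enriched in all three.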